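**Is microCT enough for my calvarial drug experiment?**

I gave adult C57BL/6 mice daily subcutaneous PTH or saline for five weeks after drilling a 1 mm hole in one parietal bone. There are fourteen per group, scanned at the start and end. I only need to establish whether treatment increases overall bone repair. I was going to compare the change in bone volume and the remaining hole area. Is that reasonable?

Yes, that is reasonable. The thing to ask before pooling a skull defect is whether the intervention reaches all the tissues that heal it. Most new bone forms on the dural face, so a surface-confined treatment or a Cre line that misses the dura can have a strong local effect while barely moving the total. Those experiments call for tracing the outer surface, edge and dural surface individually.

You injected PTH subcutaneously, so it circulates to all three, and the total answers your question.

Align each pair of scans and use a fixed region covering the hole and adjacent bone surfaces. Segment everything at the same threshold with the group labels hidden. Calculate volume gained and final open area for each mouse, then compare groups and give confidence intervals. Choose one outcome as primary beforehand. I would take volume gained, since it also captures thickening around the rim. Don't be alarmed if the holes are still mostly open, as that is usual at five weeks even with PTH.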